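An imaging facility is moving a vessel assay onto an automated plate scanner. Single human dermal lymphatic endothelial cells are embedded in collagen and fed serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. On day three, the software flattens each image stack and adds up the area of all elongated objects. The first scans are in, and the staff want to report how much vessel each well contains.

Reporting that sum would count solid cords as vessels. Projected area equals tube area plus cord area, and these blood endothelial factors give lymphatic cells mostly cords, which seem to disintegrate. Because software cannot supply missing lumens, the culture must change.

If regression is responsible, as suspected, it must be opposed from the outset. Reseed, including 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin in the first feed. Hollow networks should develop within 48–72 hours, without VEGF-C or phorbol ester. Support comes from one laboratory, so check confocal cross-sections against drug-free wells.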